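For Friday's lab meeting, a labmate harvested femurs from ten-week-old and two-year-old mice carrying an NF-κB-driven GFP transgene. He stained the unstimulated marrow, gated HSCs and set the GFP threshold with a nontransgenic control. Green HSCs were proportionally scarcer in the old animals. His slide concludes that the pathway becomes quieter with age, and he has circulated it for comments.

The slide needs independent evidence, since green HSCs can become scarcer as signaling increases. The reporter may miss low chronic activity, and strongly activated cells may differentiate away, though neither explanation is proven. He should base his claim on fresh-cell measurements: LSK phospho-p65 and HSC Il6 mRNA, IL-6R and TLR4. "Quieter" requires these to decrease. If they increase, he should confirm that LPS plus Pam3CSK4 still induces the old reporter, then compare secondary colonies from GFP+ and GFP− HSCs. Preserved induction and a greater GFP+ disadvantage in old mice would suggest that activated stem cells are being lost.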